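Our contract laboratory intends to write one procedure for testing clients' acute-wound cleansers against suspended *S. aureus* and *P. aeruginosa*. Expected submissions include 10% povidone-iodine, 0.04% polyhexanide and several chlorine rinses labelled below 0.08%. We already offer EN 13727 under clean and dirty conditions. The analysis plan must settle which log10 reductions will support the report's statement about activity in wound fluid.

Submissions will be sorted by active ingredient and strength. The povidone-iodine and polyhexanide products will keep the standard loads, which are adequate for them.

Dilute chlorine rinses need an additional condition. Clean conditions overstate their killing by several log10 relative to equally diluted acute exudate and can pass a rinse that is inactive there. For hypochlorite labelled <0.08%, dirty conditions understate killing despite comparable total protein.

Analysts will suspend the organisms in sterile pH 7.2 broth of casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L). One part will stand with one part bovine albumin (3 g/L) for two minutes at room temperature before receiving eight parts product, for a final 2 g/L peptone and 0.3 g/L albumin. Samples will be neutralized and counted at 1, 5 and 15 minutes.

The approximate match is known for two rinses, so new products will also be run with an equal inoculum in standard diluent and identical albumin. Clearly weaker killing in broth demonstrates load dependence without showing which load represents wounds. Wound-fluid statements for these rinses will draw on the peptone result by default.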